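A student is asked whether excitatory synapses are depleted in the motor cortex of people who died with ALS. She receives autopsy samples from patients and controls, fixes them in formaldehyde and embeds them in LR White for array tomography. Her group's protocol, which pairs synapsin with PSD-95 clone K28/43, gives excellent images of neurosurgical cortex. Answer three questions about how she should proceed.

In resin sections, a change in tissue history can nearly abolish one clone's labeling while sparing its siblings.

1. What would her existing protocol probably show? K28/43 would give sparse, nonspecific puncta even in controls, mimicking massive synapse loss.

2. What should she do first? She should titrate K28/77, K28/74 and K28/37 on several of her own donors, then use one validated clone throughout.

3. How can she verify her choice, given the limited autopsy evidence? Puncta should span consecutive sections, adjoin synapsin and match an independent PSD-95 antibody. Any patient deficit should recur with a second clone.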